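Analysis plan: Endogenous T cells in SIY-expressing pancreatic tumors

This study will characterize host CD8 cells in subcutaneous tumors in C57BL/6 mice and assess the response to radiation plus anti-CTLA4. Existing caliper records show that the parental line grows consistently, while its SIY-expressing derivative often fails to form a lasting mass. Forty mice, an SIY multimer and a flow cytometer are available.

Twenty mice will receive a single 200 µg intraperitoneal dose of depleting anti-CD8 at implantation, requiring 4 mg plus excess. Twenty will receive isotype antibody. All will receive five million tumor cells. Depletion can permit complete take, whereas raising the inoculum leaves early CD8 rejection intact. Because support comes from one model, we will compare take and growth between arms.

Blood will be checked on day 3 and weekly with a noncompeting CD8 stain. Sampling and therapy will begin around day 21, with delays for incomplete recovery permitted within humane endpoints.

We expect plentiful CD8 infiltration by then. In a subset of each arm, we will report CD8 cells per gram, multimer binding and the exhaustion markers PD-1, CD39, LAG-3 and TIGIT. Peptide-stimulated interferon gamma will assess function, and CD103 on SIY-specific cells will assess residency phenotype.

Both arms will receive identical therapy, and their responses will be compared without pooling. Transient immune blockade at implantation can prevent cures by this combination, although a start three weeks after anti-CD8 remains untested. Failure confined to depleted mice will therefore implicate the preparation.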